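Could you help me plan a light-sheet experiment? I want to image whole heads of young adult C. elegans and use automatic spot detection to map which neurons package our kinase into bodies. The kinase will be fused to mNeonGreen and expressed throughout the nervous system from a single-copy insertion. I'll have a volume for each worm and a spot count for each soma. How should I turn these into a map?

A map made straight from those counts could credit neurons with kinase bodies that the tag produced. Unfused mNeonGreen forms foci in some of these somata, strongly when overexpressed and more weakly from one copy. Your detector would count them too.

Since you haven't built the strain, use monomeric EYFP, which by itself stays diffuse even when overexpressed. Confirm A206K in the construct. That contrast is established for tags without partner proteins, so your fusion still needs checking.

If you also make the mNeonGreen version, make a tag-only line with matching promoter and expression. Image the same neurons at the same age, and run the same detection across many cells, because only some have foci. Similar spots cast suspicion on your bodies without disproving them.

Whatever that control shows, compare the two fusions at similar expression. Bodies seen with both don't depend on mNeonGreen. Those missing with mEYFP could be artefacts or real acidic compartments, which antibody staining of untagged kinase can distinguish. Map confirmed bodies, and mark the rest as possible artefacts.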